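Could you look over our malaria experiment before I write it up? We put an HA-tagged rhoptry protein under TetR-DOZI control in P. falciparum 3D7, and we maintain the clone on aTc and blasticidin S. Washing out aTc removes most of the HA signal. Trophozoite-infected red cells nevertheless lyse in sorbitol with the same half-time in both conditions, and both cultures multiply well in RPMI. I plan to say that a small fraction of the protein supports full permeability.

Hold that claim until you have compared both cultures with unmodified 3D7. Incomplete rescue by aTc, the tag or selection could have lowered permeability in both, and rich medium can conceal poor transport.

1. Grow the clone on aTc without blasticidin S for about four weeks, since that selection can suppress permeability.
2. Assay stage-matched clone and parent, each with and without aTc. Take P = 1/lysis half-time.
3. Calculate B = P(clone, +aTc)/P(parent, +aTc) first. This is the number your claim is missing.
4. Calculate W = P(clone, −aTc)/P(clone, +aTc). If aTc does not affect 3D7, B × W gives the fraction of normal permeability retained. Report all three with confidence intervals.

If B is low and W is near one, describe an impaired line with no detectable further loss on withdrawal. Look for the cause with independent clones, a tag-only control and an antibody against the native protein, since anti-HA cannot detect the parent's copy. Titrate aTc too, although toxicity may limit the dose and failed rescue settles nothing.

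If both ratios are near one, a knockout, inducible if necessary, will help distinguish sufficient residual protein from a dispensable one.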